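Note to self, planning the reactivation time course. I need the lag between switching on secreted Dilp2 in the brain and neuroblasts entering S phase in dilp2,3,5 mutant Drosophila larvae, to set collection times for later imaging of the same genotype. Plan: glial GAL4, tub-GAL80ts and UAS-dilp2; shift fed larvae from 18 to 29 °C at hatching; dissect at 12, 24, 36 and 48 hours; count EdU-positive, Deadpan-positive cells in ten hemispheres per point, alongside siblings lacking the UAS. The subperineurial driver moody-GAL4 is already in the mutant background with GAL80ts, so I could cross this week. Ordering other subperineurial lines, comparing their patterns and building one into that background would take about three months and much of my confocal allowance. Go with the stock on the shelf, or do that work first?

The quantity needed is the interval between the temperature shift and S phase entry in the genotype that will later be imaged. That interval includes GAL80 inactivation, Dilp2 synthesis and secretion, and the neuroblast response. A different driver might change it, but any delay peculiar to moody-GAL4 will recur in the imaging experiment and therefore belongs in the measurement.

Patchy expression would matter more for a protein confined to the cells making it. Dilp2 is secreted, and subperineurial glia lie close to the neuroblasts, so small differences in coverage are unlikely to be decisive. Expression outside the brain could undermine a claim that the glial source alone is sufficient, but setting collection times requires no such claim. A driver too weak to work would be exposed by the first cross, much sooner than by three months of comparing patterns.

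The count itself registers any Deadpan-positive cell replicating its DNA, whatever the cause. The four mushroom body neuroblasts and one lateral neuroblast in each hemisphere normally bypass quiescence, so a few early positives need not indicate reactivation. Feeding, warming and the remaining insulin-like peptides may also allow delayed reactivation without the transgene. However, siblings lacking the UAS share all these influences, so the excess over siblings reports the effect of Dilp2, and four time points should show the separation even if the controls eventually catch up. Leak through GAL80ts at 18 °C could advance the response, but would do so equally in the later imaging under the same regime. Conversely, EdU could miss reactivated cells that are outside S phase during labelling, but with consistent labelling the rise across ten hemispheres should remain visible. Sampling every twelve hours will bracket that rise, which is adequate for choosing collection windows and would be no sharper with another driver.

Nothing that the comparison of lines could reveal is likely to change the schedule for this genotype, and the planned control already covers the competing sources of signal. The stock on the shelf is, with high confidence, the right choice, and the moody-GAL4 cross should be set up this week as planned.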